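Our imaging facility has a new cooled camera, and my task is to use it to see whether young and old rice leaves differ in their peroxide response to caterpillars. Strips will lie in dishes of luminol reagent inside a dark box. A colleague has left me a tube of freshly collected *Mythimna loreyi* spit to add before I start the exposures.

Dark images could fool me here, because raw spit suppresses luminol's glow even at 1:500 and can mask a whole burst. Heating probably won't cure that, and watering it down costs me elicitor. I'll dialyze it across a 3.5 kDa membrane, apply what remains in the bag at about 1:100, and image for five hours beside water controls. That tests only the larger elicitors. Since the approach comes from tube readings, I'll first check under the camera that a peroxide spike glows about equally in my preparation and in water.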